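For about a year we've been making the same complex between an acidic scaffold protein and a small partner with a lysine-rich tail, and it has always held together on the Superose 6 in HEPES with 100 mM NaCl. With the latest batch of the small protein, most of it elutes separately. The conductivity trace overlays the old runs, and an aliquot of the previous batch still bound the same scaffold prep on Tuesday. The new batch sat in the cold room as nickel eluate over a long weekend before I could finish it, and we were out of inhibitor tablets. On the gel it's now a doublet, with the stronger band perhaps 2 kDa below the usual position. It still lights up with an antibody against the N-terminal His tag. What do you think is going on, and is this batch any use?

The small protein has most likely lost its lysine-rich tail to proteolysis over the weekend. The surviving N-terminal His tag puts the cut at the C-terminal end, and 2 kDa is about 18 residues. Assuming that's where your tail is, you've lost the positive charge that grips the acidic scaffold. Tuesday's control and the conductivity trace clear the scaffold and buffer.

To confirm it, run the Superose fractions on a gel beside the old batch. Any full-length protein should travel with the scaffold, while the lower band runs free. Intact mass spectrometry would locate the cut.

I wouldn't use the batch as it is. If the upper band is full length and you need material urgently, add inhibitors and try cation exchange at around pH 7 with a 0.1 to 1 M NaCl gradient, where intact protein should elute later. Another nickel step won't help, because both forms carry the tag.

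Otherwise, remake it and go from lysis through cation exchange to the freezer within a day or two. Without tablets, use 1 mM fresh PMSF and 1 mM benzamidine, adding 1 mM EDTA after the nickel column. If you have to pause, snap-freeze the eluate with 10% glycerol.

Do save some of the clipped protein, as it could make a useful control showing that binding needs the tail.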